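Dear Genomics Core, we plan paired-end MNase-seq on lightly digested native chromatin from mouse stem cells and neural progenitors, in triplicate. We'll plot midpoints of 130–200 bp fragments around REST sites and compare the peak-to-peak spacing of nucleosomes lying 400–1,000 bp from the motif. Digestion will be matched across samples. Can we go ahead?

Your filter treats everything within a size range as one species, which inflates the count wherever another falls inside it. On blots of edited malaria parasites, for instance, a probable fragment of tagged Cas9 can be mistaken for a similarly sized protein bearing the same tag.

Bound REST sites can likewise yield 122–137 bp fragments, so your window may score some factor as nucleosome. Findings vary between labs, and anyone interpreting the motif itself should check, separating that class from 162–188 bp flanking fragments and using ChIP to establish identity.

Those extra fragments, however, are centred on the motif, and your measurement begins 400 bp away. They could raise the middle of the plot or rescale it during normalisation, but neither moves a distant peak. Please send the samples as planned, keep your window, and measure spacing over the stated interval.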